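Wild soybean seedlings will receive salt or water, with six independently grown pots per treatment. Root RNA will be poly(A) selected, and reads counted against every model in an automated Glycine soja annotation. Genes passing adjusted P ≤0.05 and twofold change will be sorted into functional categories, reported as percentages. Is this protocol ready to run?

Replication is the usual concern, but six independent pots per treatment is reasonable.

The untested assumption is that everything in the reference belongs there. If an unwanted material is catalogued repeatedly, any change in its amount is multiplied into many convincing findings. Residual ribosomal RNA could do that here, padding one list and diluting its real functional percentages.

Cultivated soybean's Wm82.a2 annotation carries dozens of ribosomal DNA segments as genes, and they can pass standard filters together, possibly through uneven carryover. Your annotation is only under suspicion, so add these steps before running:

1. Search its transcripts against nuclear and organellar rRNAs, starting at 90% identity over 100 bases, and inspect borderline matches. If none match, proceed.
2. Otherwise, plot each library's rRNA fraction by treatment and extraction batch.
3. Drop matching models before normalization, retaining ribosomal protein genes, which make real mRNAs.
4. Give higher and lower counts with and without the dropped models before calculating percentages.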